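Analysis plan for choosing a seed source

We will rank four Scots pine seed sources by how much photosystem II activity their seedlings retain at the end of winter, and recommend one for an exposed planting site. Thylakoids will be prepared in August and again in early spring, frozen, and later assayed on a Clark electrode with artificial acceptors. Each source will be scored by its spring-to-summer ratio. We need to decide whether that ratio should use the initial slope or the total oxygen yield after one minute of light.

Neither measure is safe in air-saturated buffer. Thawed pine thylakoids can take up oxygen in the light despite the acceptors, more strongly in early spring, and dark correction misses this. A source with working photosystem II could receive a negative score, and the ranking could reflect differences in uptake.

Every sample from both seasons will therefore start at zero oxygen. We will bubble nitrogen through the acceptor-containing buffer until the signal reads zero, add thylakoids containing 50 µg of chlorophyll, and bubble for roughly 8–10 seconds more, checking that zero is regained. With the gas off and the chamber sealed, we will illuminate for 60 seconds at 800 µmol photons m⁻² s⁻¹ and 10–12 °C.

Yields will be described as net, since the oxygen released could support renewed uptake. Summer traces level off late in the run, so yield divided by time will not be presented as an initial rate. If rates are requested, we will first try drift-corrected early linear slopes.

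We will rank the sources by purged spring net yield divided by purged summer net yield.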